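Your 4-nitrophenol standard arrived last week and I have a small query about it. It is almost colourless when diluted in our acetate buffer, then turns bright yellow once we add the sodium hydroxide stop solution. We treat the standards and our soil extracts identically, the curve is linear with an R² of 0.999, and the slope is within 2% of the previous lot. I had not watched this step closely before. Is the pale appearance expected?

Yes, that is exactly how it should look. 4-Nitrophenol has a pKa of about 7.1, so in acetate buffer at around pH 5 it is almost entirely in its protonated, nearly colourless form. Sodium hydroxide converts it to the bright yellow 4-nitrophenolate ion, which is what you measure at 400 to 410 nm. The same change happens to the product released in your soil assays, so the stop solution both ends the reaction and develops the colour.

Your linear curve and a slope within 2% of the previous lot show that the new standard is performing properly, and treating standards and extracts identically is the right approach. You can carry on using it without any changes or extra checks. Just keep the stock tightly capped, refrigerated and away from light between runs.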